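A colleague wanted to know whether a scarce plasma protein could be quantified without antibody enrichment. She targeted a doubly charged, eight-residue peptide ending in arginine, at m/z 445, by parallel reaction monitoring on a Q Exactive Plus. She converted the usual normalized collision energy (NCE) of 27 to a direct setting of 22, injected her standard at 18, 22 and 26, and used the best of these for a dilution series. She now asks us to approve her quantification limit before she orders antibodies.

The purchase should wait, because her limit may reflect excessive collision energy. Peptides of this length, charge and ending usually give the most fragment signal at a direct setting of 10-12, about half the converted value. They probably break so readily that additional energy mainly destroys the ions she wants to count. Even 18 is likely too high, so choosing the best of her three settings does not establish the assay's sensitivity.

She should restart at 10, the lowest the instrument accepts, and climb by 2 until signal clearly drops, plotting about ten strong fragments separately and summed. The plot may slope downward throughout. In that case, she should report a maximum at the instrument limit.

Next, she should find an interference-free quantifier in plasma digest and choose the energy from that ion's curve, preserving enough qualifier signal for ion ratios. After checking this setting against NCE 27 in triplicate, she can repeat the dilutions. The gain varies by peptide, so only that new limit can tell her whether enrichment is needed.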